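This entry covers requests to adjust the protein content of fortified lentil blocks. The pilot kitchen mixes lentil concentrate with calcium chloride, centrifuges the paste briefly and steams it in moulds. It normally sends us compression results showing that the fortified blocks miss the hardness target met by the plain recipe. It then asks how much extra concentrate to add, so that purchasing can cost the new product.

Most people would raise the protein until hardness recovers, but thicker paste may trap more air. Calcium can weakly gel the paste, retaining bubbles that pressure would shrink but steaming enlarges.

1. Photograph cut faces of both recipes, because voids can lower hardness.
2. Compare their small-strain storage moduli, which voids affect less.
3. If the modulus holds and voids increase, try degassing before gently adding calcium. This remedy is unproven, so recheck voids and hardness.
4. Cost extra protein if the modulus also falls and voids are absent, since that suggests network weakness.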